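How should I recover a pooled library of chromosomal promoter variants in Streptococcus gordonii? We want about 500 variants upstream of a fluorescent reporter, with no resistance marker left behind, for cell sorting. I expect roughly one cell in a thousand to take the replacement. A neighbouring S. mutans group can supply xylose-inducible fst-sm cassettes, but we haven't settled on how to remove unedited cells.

**Best answer:** You would be borrowing a tool tuned in one organism and relying on it in another, with no colony picking to catch a failure. Conditional killing needs a balance between tolerance without inducer and arrest with it. Changes that achieve this in the original host may not do so elsewhere, even in a close relative.

For you, weak killing would mean a pool made up almost entirely of the parent. With no effective selection, only about 0.1% of cells would carry a variant, and you might read the uniform fluorescence as showing that your promoter changes do little.

The cassette is a reasonable choice, but ask for XylR(A7T) specifically. It selects about a thousandfold in S. gordonii, whereas XylR(A7S) barely selects at all. Your neighbours would have no reason to notice, because both give about 10,000-fold in S. mutans. The cause is unknown, though repressor stringency is suspected.

Sequence what arrives, from the repressor through the toxin gene. Since those estimates come from one strain, compare the variants at your reporter locus, plating dilutions of several clones with and without 1% xylose. Require normal uninduced growth and a count ratio of at least 1,000, and change variant if it is near one. Even at 1,000, only about half your colonies will be edited, so collect twice as many as library coverage alone would require.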